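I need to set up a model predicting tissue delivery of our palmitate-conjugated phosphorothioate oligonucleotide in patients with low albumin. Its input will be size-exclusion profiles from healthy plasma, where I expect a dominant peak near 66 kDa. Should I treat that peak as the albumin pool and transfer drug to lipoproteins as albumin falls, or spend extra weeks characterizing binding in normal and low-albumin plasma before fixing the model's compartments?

Characterize the binding first. These conjugates can stay mainly at 60–80 kDa in albumin-knockout mouse plasma, so your first option could misidentify the carrier and predict a transfer that never occurs. Patients may differ from those mice, so measure their plasma directly at relevant drug concentrations.

Shortlist albumin, lipoproteins, histidine-rich glycoprotein and transferrin by binding-site concentration divided by Kd. Compare normal and verified albumin-free plasma side by side, and test candidates by selective depletion and add-back. Model a "60–80 kDa pool" until those tests justify tying it to a named protein.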